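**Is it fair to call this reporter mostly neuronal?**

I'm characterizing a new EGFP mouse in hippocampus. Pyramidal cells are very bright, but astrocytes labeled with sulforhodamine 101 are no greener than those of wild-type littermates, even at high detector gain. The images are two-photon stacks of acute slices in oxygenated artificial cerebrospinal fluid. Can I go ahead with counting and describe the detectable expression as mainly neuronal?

**Best answer:** Yes. This pattern deserves suspicion when it comes from anti-GFP staining of aldehyde-fixed brain, where epitope masking can apparently hide astrocytes while neurons stay bright. There you would compare heat-retrieved sections with unheated neighbors first. Your slices are alive, and you are recording GFP's own fluorescence, so neither fixative nor antibody is involved and there is nothing to unmask. Set your threshold from wild-type slices at matching depths and settings, count the positive fraction of each cell type, and report astrocytic GFP as below your detection limit.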